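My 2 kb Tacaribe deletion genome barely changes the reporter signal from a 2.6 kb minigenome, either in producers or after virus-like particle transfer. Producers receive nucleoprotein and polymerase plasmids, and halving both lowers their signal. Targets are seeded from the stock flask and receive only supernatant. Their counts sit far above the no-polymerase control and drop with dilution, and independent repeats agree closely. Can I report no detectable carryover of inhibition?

Dismissing this as a false negative would throw away a sound result. Inhibition can be hidden when target cells overexpress nucleoprotein and polymerase, probably because the surplus relieves competition. Your targets receive only supernatant, so they have no such surplus, and their signal responds to input. Go ahead with the usual analysis. Divide the target signal with the deletion genome by the signal without it in each repeat, and give the mean ratio with its confidence interval. Report no detectable carryover for this construct under these conditions.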